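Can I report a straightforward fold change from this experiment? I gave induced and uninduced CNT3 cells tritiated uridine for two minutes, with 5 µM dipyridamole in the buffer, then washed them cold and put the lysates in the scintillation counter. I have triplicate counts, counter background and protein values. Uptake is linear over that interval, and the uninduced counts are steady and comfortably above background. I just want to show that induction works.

Yes, you can calculate it in the usual way.

Dipyridamole deserves a second look when unlabelled uridine is measured by LC-MS/MS. That instrument cannot tell added uridine from the cells' own, and blocking the equilibrative transporters can raise the control signal enough to shrink the fold change. Trapped endogenous uridine is the suspected, though untested, reason.

You are counting tritium. The cells' own uridine carries no label, so it contributes no counts however much is retained. There is no reason on that account to change your inhibitor or repeat the experiment.

Subtract the counter background, convert counts to disintegrations per minute, and use the specific activity of your uptake solution to obtain picomoles. Divide by two minutes and by milligrams of protein. Then divide the mean induced rate by the mean uninduced rate, and show the spread of the replicates.

Since uptake is linear, you can also report clearance as (induced rate − uninduced rate)/uridine concentration. State in the legend that dipyridamole was present in both groups.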